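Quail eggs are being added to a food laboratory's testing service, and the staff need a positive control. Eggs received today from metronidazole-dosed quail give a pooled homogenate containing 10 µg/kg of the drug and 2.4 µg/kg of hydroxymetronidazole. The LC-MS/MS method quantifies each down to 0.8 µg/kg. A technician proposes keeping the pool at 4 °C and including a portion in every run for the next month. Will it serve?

Question 1. Why is it insufficient that both concentrations exceed the limit today?

Answer. The control must still be quantifiable on its last day. In hen eggs, a refrigerated month leaves roughly 40% of the drug and 25% of the metabolite. Borrowing those fractions gives 10 × 0.40 = 4 µg/kg and 2.4 × 0.25 = 0.6 µg/kg, so the metabolite could become unquantifiable. Internal standard added during extraction cannot make up for this.

Question 2. What should the technician do instead?

Answer. The technician should freeze single-use vials at −20 °C today, which preserves both compounds in hen egg for a month. Refrigeration would require a more sensitive preparation, with validated matrix-matched calibration from below 0.6 to above 10 µg/kg, and the control value could still drift.

Question 3. Can the hen figures be trusted for quail?

Answer. They are only a planning guide, based on little evidence even for hens. Assay replicate stored vials against fresh standards after a week and again at a month. Divide each mean by today's result to find the fraction retained, and record the storage time and temperature.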